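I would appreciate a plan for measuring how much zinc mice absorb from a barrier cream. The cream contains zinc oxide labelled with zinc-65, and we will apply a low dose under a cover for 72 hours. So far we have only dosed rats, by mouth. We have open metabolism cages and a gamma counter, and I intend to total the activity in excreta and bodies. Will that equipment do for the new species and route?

Mass-balance data arise as tracer crosses the skin and then either stays in the body or leaves it. Adding the samples gives absorption provided that every exit is covered. With carbon-14, one exit is the breath, since metabolism can turn even a ring label into CO₂. Negligible exhalation in rats would not excuse omitting air traps in mice, and oral data would not limit the dermal loss.

Your tracer is zinc-65. The body makes no volatile product from zinc, which is retained in tissues or excreted mainly in feces. Air traps would add nothing, so your open cages will do.

1. Determine each applied dose by weight, subtracting what remains on the applicator. Save weighed portions of cream as counting standards.
2. Secure the covers so that the mice cannot swallow cream, and house them individually.
3. Collect urine and feces separately each day, and rinse each cage at the end.
4. At 72 hours, remove the cover and wash the site, keeping the cover, swabs and washes. After euthanasia, cut out the treated skin first, then change instruments so that surface activity does not reach other samples.
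5. Count all samples, including gut contents, tissues and remaining carcass. Subtract background and compare with standards counted in the same session and geometry, which also takes care of decay.
6. Calculate percent absorbed as 100 × (urine + cage rinse + feces + gut contents + tissues + remaining carcass) / applied activity. Give the washed skin separately as potentially absorbable.
7. Include skin, washes and cover in total recovery, aiming for 90–110%. If the shortfall is large relative to absorption, examine dosing, washing and counting geometry.

Report the result as absorption of zinc, since counting does not identify its chemical form.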